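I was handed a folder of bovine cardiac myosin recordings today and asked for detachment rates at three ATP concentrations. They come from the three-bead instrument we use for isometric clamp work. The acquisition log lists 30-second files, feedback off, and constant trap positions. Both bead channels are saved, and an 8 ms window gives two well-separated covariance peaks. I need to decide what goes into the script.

I should use ordinary covariance detection and take the events as detected. The thing that would change my mind is active isometric feedback, under which fleeting covariance increases can masquerade as release. For such data I would first bridge gaps lasting under twice the window in which motor-bead force never came back to baseline. But the log says the loop was off, so I have no reason to bridge anything, and doing so could erase real detachments.

I'll fit two Gaussians to the covariance in every file and collect excursions from the unbound mean down to the bound mean and up again. The threshold that best separates the distributions will give me start and end times. My dead time is two windows, or 16 ms, so anything shorter goes.

At each ATP concentration, I'll see whether the remaining lifetimes look exponential. If they do, I'll subtract 16 ms from their mean and take the reciprocal as the rate. Then I'll spot-check event boundaries against the raw signals and plot rate against ATP.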